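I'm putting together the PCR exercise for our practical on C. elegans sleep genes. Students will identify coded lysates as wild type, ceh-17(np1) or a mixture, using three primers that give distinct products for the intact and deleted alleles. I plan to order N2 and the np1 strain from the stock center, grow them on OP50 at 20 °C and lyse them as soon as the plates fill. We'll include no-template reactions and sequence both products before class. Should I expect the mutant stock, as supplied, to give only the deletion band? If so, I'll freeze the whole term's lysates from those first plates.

A mutant stock would give an intact-allele band if it carried a wild-type copy of the gene, as happens when a lethal or sterile deletion is maintained over a balancer. Loss of ceh-17 does not require that arrangement. It affects the ALA and SIA neurons and impairs stress-induced sleep, but the animals are viable and fertile, so the ordinary np1 strain is kept as a homozygote. Self-fertilization preserves that state, and the first plates should have the same genotype as any later ones. A rescuing transgene could also supply intact sequence, but that would be a separately described strain.

Beyond the deletion, the two lysates have little to distinguish them that PCR could detect. Both strains grow on OP50 at the same temperature, so bacterial DNA is a shared background with no ceh-17 target. Modest differences in growth rate or stage distribution could alter template concentration, but students are scoring band positions, which do not depend on it. Unrelated background mutations are very unlikely to fall within a primer site, and a failure to amplify would be evident when the products are prepared for sequencing.

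In the mixture, the shorter product may amplify more efficiently and look brighter. That would matter for estimating allele proportions, whereas this exercise asks only whether both bands are present. Contaminated reagents could add a misleading band, but the no-template reactions address that, and sequencing will establish that each product comes from the intended allele. Those same preparatory reactions will display the mutant's band pattern before any student sees it, so isolating single worms or growing extra generations would add time without useful information.

Storage also treats both genotypes alike, and heat-inactivated proteinase K lysates generally keep well enough frozen to support short genotyping products for a term.

Yes, the np1 stock should give only the deletion band as supplied. Lyse the first plates when they fill and freeze the whole term's supply as planned.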